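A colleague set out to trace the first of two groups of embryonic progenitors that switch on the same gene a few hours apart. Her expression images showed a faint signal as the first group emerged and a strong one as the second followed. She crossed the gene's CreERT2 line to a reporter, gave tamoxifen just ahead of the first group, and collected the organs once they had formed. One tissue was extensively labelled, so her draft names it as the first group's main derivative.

The rise from faint to strong expression is the detail that matters. Tamoxifen remains active for at least a day in mice, so both groups were exposed, and the second probably had more Cre. Her extensively labelled tissue could therefore be the later derivative.

She should give the same dose progressively later to tightly timed litters, with parallel litters staged morphologically. For each formed tissue, she should divide labelled area by total area and compare within embryos. The tissue whose label disappears first belongs to the earlier group, however modest its initial coverage.

Two checks support this. Staining both stages together for the oestrogen receptor domain, with identical imaging, will show whether nuclear Cre really rises, although that evidence is correlative. Recombination PCR and a dose given before expression begins will establish onset and minimum persistence, respectively.

Moving the tracing dose a day earlier would probably yield sparse label without guaranteeing that the second group is spared. Marking the first group directly calls for a driver that the second lacks. The draft's assignment should wait.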